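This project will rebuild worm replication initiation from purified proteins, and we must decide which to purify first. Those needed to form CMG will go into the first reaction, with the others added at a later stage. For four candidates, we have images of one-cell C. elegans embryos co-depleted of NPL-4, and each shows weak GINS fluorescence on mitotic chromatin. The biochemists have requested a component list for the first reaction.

Mitotic CMG can be lost when either assembly or activation fails, so these images could put an activator in the wrong reaction. Before choosing components, we will deplete each candidate alone and record GINS and histone in the female pronucleus from the end of meiosis II, when both defects prolong condensation. Candidates whose loss leaves those chromosomes without GINS will enter the assembly reaction, provided licensing and nuclear GINS are normal. Where GINS persists above the nucleoplasmic level and CDC-45 is also bound, we will reserve the candidate for the activation stage.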